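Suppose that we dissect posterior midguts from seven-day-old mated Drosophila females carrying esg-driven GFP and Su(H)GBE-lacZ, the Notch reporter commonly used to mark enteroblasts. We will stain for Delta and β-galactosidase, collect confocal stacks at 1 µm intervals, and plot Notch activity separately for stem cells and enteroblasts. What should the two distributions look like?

One detector is being asked to cover two populations, although it earned its place on only one of them. An assay suited to a strong responder may never be tripped by a weaker one, so that a difference of degree looks like presence against absence. Membrane biochemists meet this with CORVET, a yeast complex that links vesicles. It looks inactive in a lipid recipe suited to its relative HOPS, yet works when given much more of one signalling lipid.

Here the enteroblasts respond strongly and will give a bright distribution. The stem cells will pile up at background, inviting the conclusion that they have no Notch activity, and their spread will mostly be noise.

In fact, these stem cells have low Notch activity that Su(H)GBE-lacZ misses. Use E(spl)mβ-lacZ, which is known to show it alongside a much stronger enteroblast signal. Identify stem cells as small Delta-positive cells, since both types will now contain β-galactosidase, and subtract the median intensity of matching cells from reporter-free flies. Then induce Notch RNAi in adults with esg-Gal4 and temperature-sensitive Gal80, shifting from 18°C to 29°C for up to a week, and confirm that the weak signal disappears.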